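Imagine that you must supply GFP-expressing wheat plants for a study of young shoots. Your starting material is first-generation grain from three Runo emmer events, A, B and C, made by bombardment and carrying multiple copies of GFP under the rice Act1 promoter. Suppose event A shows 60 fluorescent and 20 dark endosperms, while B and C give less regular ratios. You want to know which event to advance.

**1. Does A's count justify advancing it alone?**

No. It is consistent with one locus expressing in endosperm, but embryos can segregate differently. In this material most grains fluoresce in both tissues, yet some with fluorescent endosperm give dark seedlings, and an occasional event gives only dark ones. The cause has not been established.

**2. What should you measure before choosing?**

Measure seedling fluorescence in all three events. For each, germinate about 30 endosperm-positive grains, some endosperm-negative grains and wild-type controls, for example by culturing embryos isolated 20–25 days after anthesis. Spending about a week here can prevent the loss of a generation.

**3. If the positive grains gave 3 fluorescent seedlings out of 30 for A, 27 for B and 30 for C, what would you do?**

Set A aside despite its ratio. Keep B as a reserve, selecting its plants by their own fluorescence. C's result places its failure rate below about 10% at 95% confidence, so advance C, sorting on endosperm and spot-checking seedlings.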